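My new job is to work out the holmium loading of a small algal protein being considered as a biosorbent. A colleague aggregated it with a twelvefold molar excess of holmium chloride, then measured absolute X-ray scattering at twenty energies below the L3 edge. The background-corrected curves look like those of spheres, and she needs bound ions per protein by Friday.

A quick uniform-sphere answer would mistake any salt gathered inside the aggregates for bound holmium, perhaps exaggerating loading by a factor of ten. Background correction leaves that salt behind.

So I will put three components in my spheres: protein·Hoₓ, HoCl₃ and water. With separate densities and volume fractions for complex and salt, I can fit the nonresonant, cross and resonant terms jointly, using number densities related by n_Ho = x·n_complex + n_salt. Only x counts as binding. If plausible bounds leave it uncertain, I will use a washed pellet's metal-to-protein ratio instead.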